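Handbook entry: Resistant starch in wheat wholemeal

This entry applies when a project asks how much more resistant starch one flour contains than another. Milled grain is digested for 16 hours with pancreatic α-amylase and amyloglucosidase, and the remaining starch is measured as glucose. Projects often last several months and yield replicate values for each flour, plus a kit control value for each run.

Most people check the control and divide the flour means. However, another α-amylase lot can double wholemeal readings while leaving controls and purified starch essentially unchanged.

1. Reserve and record one lot for the entire comparison, because matching activity labels do not ensure matching results.
2. Include normal and high-amylose reference wholemeals every time, because kit controls can miss the shift.
3. Repeat with a second lot, because flours shift unequally and even same-run ratios can change.
4. Report disagreeing lots separately and claim only what both support, because neither is known to be correct.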